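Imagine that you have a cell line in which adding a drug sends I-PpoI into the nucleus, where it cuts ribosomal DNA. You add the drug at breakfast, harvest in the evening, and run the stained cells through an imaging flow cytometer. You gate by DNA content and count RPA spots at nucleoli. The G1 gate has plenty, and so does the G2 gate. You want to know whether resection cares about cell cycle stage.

You have photographed a race after everyone finished. S/G2 cells resect these breaks promptly, but G1 cells can catch up, possibly because recutting keeps breaks open, although that remains untested. So harvest at zero, one, two, four and six hours. With mRNA delivery, the revealing window is one to two hours, but your switch may shift it. Take the first harvest with clear, comparable damage across gates and S/G2 RPA above background, and compare the fractions of damaged cells that are positive. Report the evening's G1 signal separately, as a response to prolonged cutting.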